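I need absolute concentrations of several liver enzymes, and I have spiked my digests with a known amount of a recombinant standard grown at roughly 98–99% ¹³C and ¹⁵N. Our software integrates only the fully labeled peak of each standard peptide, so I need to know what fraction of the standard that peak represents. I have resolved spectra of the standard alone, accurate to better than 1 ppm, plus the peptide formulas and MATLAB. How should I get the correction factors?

Your factors depend steeply on both enrichments, and fitting those requires accurate simulated masses. Avoid just editing the abundances in MATLAB's isotopicdist. Near full labeling, it can put peptide peaks more than 5 ppm out, well beyond your measurement error. Evidence for this is limited and the cause is unconfirmed, so run the checks below instead of subtracting an offset.

1. Calculate centroids directly with emass or js-emass.

2. Simulate 100% labeling. The result should agree, well within 1 ppm, with the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. At your expected enrichment, confirm that the mean mass equals the sum of the abundance-weighted atomic masses.

3. Compare the simulated positions with your measured peaks. Choose large, intense peptides, because small ones constrain nitrogen poorly and weak ones can converge falsely.

4. Search a grid of ¹³C and ¹⁵N abundances, refining to 0.1 percentage point. Normalize both patterns to a maximum of 100 and match within 1 ppm, entering zero observed intensity wherever a simulated peak has no partner. The two isotope shifts differ by only 6.3 mDa, so even 2–5 ppm admits wrong combinations.

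5. Minimize RMSE = √mean[(simulated − observed)²] and plot the surface. You want a compact well below about 10. Distrust a minimum on the boundary.

6. Inspect the envelopes. Extra width or an excess low-mass tail suggests mixed enrichment, in which case you should carry a range through to your concentrations.

7. For uniform labeling, calculate the fully labeled fraction as f = c^C × n^N × h. Here c and n are the fractional enrichments, C and N are the counts of labeled atom positions, and h is the probability that all remaining atoms are their lightest isotopes.

Divide each standard peak area by f, and each native monoisotopic area by its own natural-abundance fraction. Multiply the corrected native-to-standard ratio by the spike concentration.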